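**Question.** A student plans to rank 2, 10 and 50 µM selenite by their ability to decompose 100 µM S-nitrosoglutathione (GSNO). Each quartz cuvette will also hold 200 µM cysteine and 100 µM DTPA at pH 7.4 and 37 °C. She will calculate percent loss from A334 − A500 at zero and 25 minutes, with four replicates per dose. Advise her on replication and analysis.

**Model answer.** Her design assigns a late signal to one substance while varying a reagent that could generate others. Whenever several materials share a detection band, their sum is mistaken for the target, and replication only makes the wrong value more precise. Mapping the elastic protein resilin in thick insect skeleton by its blue fluorescence has this weakness, because the surrounding cuticle also glows blue.

Here the additional contributors are secondary products of selenite and thiol. They will be scored as surviving GSNO, so the higher doses may rank lower despite reacting faster.

At 10 µM selenite, GSNO disappears in roughly five minutes. At this dose and above, absorbance can then rebound to a steady level resembling half completion, even with A500 subtracted. She should keep four replicates but record spectra every 30 seconds in each. Extent should come from the minimum, as a lower bound wherever there is a rebound, supported by loss of the 334 nm band. Since extent saturates, she should fit only the falling phase to A(t) = c + a·exp(−bt) and rank the doses by b.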